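A psychologist studying memory for dot positions might naturally assume that errors drift towards four points, one per quadrant. A four-point model will duly locate four. If there are really more attracting regions, or elongated ones, it merges them and shifts its points to compromise positions.

An imaging scientist may similarly equate water's unrestricted diffusivity in muscle with the value measured along the fibres. That probably overstates it, making the water seem more confined than it is, so the fitted fibres shrink. Both analysts get plausible estimates that have been displaced by something they decided beforehand.

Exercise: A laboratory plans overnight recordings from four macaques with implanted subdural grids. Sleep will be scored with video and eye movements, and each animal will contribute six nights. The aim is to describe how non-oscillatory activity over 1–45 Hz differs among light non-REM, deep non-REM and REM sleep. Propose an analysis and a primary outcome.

Solution: Describing a curve requires deciding which of its features may vary, and a feature wrongly frozen will bias the others. The customary log-log line permits no knee, or bend. This corresponds to the four points or the chosen diffusivity, while slope corresponds to the displaced positions or diameters. If deep sleep lowers a knee, the line will steepen and falsely suggest a larger exponent.

Human intracranial spectra behave this way: knee frequency is much lower in N3, while the knee-model exponent scarcely differs among N2, N3 and REM. Macaques may do likewise, but that needs checking. Unlike the psychologist, who needs a different task to reveal the missing structure, we can use the same data.

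Inspect spectra from 15-second Welch windows, then fit log10 P = b − log10(k + f^χ) with k free and with k zero. Compare Bayesian information criteria within each stage. If knees are favoured and fall inside 1–45 Hz, adopt knee frequency, k^(1/χ), as the primary outcome.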